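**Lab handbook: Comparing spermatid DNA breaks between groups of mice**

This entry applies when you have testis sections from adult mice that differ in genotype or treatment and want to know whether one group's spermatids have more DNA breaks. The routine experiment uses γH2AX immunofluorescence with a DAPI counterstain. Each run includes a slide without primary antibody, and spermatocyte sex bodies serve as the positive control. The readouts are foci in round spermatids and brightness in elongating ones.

A quick count inside DAPI outlines could report acrosomal staining as DNA damage. The acrosome presses against the nucleus, and anti-γH2AX may bind it, so groups that differ in staging or acrosome shape could give misleading results. Both routine controls would still pass, since neither tests what else the primary binds. The evidence is slight, and some labs find no such staining in round spermatids, which makes step 3 the deciding step.

1. **Include peanut agglutinin at about 5 µg/mL.** It locates the acrosome. Use spectrally distant dyes, sequential scans and single-stain slides so that bleed-through cannot imitate overlap.
2. **Acquire confocal planes about 0.3 µm apart.** Inspect them individually and orthogonally, because flattening a stack lays acrosome over chromatin.
3. **Look through every stage in normal testis.** Suspect cross-reactivity where γH2AX copies the granule, cap or ridge. Pay attention to stage VIII foci and to elongating heads at stages X–XI, where overlap remains untested.
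4. **Mask only the stages that show overlap.** Expand the acrosome mask by the measured blur, more in depth than laterally, and remove it from the DAPI mask. Otherwise use the full nucleus, since needless masking discards chromatin.
5. **Score round spermatids by foci inside that region.** Begin with twice nucleoplasmic background in two planes, then calibrate on untreated and irradiated tissue, because the settings need local validation. Mark unresolvable cells as unscorable.
6. **Measure mean background-subtracted intensity in the region for elongating spermatids.** Match their steps, because normal remodeling brings true γH2AX at roughly steps 9–12.
7. **Test any mask you used.** Compare each animal's values with no mask, the chosen mask and a wider one, because a vanishing difference may be acrosomal. List excluded volume and unscorable cells per group.
8. **Confirm remaining differences, even without masking.** Use an independent antibody plus TUNEL or comet, which detect breaks directly. Stain H2AX-null tissue if available, since any signal there is nonspecific.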